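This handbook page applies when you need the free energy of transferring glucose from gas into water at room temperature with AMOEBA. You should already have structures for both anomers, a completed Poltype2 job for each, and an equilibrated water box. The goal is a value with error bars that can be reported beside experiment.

1. Compare the final hydroxyl oxygen quadrupoles with the unscaled ones. Routine processing often retains only 60–70%, a convention from small alcohols that leaves glucose's hydration roughly 4–6 kcal/mol too weak against the usual reference.
2. Return them to full strength, dividing all components by whichever factor was applied, and leave hydrogens unscaled. This step matters most, because the lost hydrogen bonding adds up over five hydroxyls.
3. Calculate the switching-off free energies. Subtract both aqueous terms, electrostatic and van der Waals, from the vacuum electrostatic term to close the cycle.
4. Run in triplicate, because bootstrapping understates the variation between runs.
5. Average the anomers as 36% α and 64% β, since dissolved glucose is a mixture, and compare with −25.5 kcal/mol.
6. Confirm that glucose makes around 11 hydrogen bonds to water, because its low volatility makes that reference uncertain. Hydration-shell structure is too insensitive to guide the choice.
7. Record that these parameters are intended for concentrations below about 0.5 mol/kg. Near 4 mol/kg, expect diffusion around fivefold too slow, about twice the slowdown with reduced quadrupoles.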